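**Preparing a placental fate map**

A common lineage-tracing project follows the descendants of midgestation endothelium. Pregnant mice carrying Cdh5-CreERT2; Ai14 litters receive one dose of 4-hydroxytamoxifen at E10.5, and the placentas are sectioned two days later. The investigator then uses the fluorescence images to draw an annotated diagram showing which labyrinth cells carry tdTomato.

Assign red structures only after confocal imaging with both MCT1 and MCT4, supported by Endomucin on adjacent sections. Calling everything red endothelial turns maternal spaces into fetal vessels, because sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast I are also labeled. MCT4-positive syncytiotrophoblast II is unlabeled, so that stain alone conceals the problem.

Draw layer II as a blank band between red trophoblast and red fetal endothelium. Inside fetal vessels, color about seven in ten hematopoietic progenitors. This pattern has had little replication, so let your own stains decide the final diagram.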